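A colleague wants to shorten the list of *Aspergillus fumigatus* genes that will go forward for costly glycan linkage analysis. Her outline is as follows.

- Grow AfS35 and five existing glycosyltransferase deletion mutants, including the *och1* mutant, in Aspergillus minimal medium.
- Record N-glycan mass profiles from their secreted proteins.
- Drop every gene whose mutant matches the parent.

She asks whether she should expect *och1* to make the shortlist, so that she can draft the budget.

Most people would start with exactly this screen, because one defined medium keeps the spectra clean and the workload small. It will drop *och1*, and wrongly. In minimal medium, AfS35 shows no Och1-dependent N-glycans on its secreted proteins, so it resembles the mutant. In Sabouraud broth it does make them, and the deletion removes them. Whether any of the other four genes behaves this way needs checking.

I recommend revising the screen before it decides any spending.

1. Run every strain in both minimal medium and Sabouraud. This is the change that matters most. A litre of the broth takes 40 g glucose, 5 g pancreatic casein digest and 5 g peptone, at pH 5.6. Harvest after three days at 37 °C.
2. Put uninoculated broth through the entire preparation, so that you don't pay to characterise something from the medium.
3. Add the *och1* mutant complemented from the constitutive *gpdA* promoter as a positive control. Its Och1-dependent peaks should exceed the parent's.
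4. Release glycans from the same quantity of secreted protein for each culture.
5. Flag parental peaks that are missing from a mutant and from the blank. Count them as dependent on that gene once complementation brings them back.

The rule for dropping genes also has to change. A difference in either medium earns a place on the shortlist, and minimal medium can supply the material wherever it shows that difference. A gene whose mutant matches the parent in both remains unresolved until you look further, starting with a constitutive strain. New peaks in that strain would demonstrate activity under strong expression only. If there are none, the gene may still have a role, and further media are the first thing to try.

Budget for *och1*, and plan to take its linkage samples from Sabouraud cultures.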